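Mapping resilin, an elastic protein, shows how a jumping insect's springs are built. Its blue fluorescence seems a convenient marker, but neighbouring cuticle also shines blue and tends to inflate the estimate. Microscopists therefore stain the resilin with a dye.

Locating a green-tagged protein in leaf cells presents a similar difficulty. Chloroplasts can show a green rim of their own, suggesting a location that the protein doesn't occupy. Untagged cells, imaged identically, expose it. In each case, native light is mistaken for the target's.

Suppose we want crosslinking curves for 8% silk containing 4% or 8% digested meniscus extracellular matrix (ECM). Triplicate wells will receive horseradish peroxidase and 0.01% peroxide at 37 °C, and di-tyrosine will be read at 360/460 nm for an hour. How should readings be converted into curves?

ECM corresponds to the cuticle and chloroplasts, with one complication that they cannot predict: its fluorescence sinks for about ten minutes after both reagents are added, and further with extra peroxide. Pre-peroxide baselines and peroxide-free controls miss this loss, so crosslinking may be understated. The control must therefore undergo the reaction itself.

Prepare silk alone and both ECM concentrations alone, dosed exactly like the blends. Read at least every five minutes. Subtract starting values from silk and blend wells. For ECM, subtract the value at the averaged trace's minimum, reporting the drop separately. From that time onward, plot each blend against the sum of its two components, which it need not equal.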